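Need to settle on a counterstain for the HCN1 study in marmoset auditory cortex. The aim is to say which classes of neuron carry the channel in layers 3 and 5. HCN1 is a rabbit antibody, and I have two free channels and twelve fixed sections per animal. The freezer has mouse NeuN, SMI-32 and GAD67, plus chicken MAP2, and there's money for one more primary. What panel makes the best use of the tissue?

I'd buy a guinea pig parvalbumin (PV) antibody and run two panels on alternating sections: five with HCN1, GAD67 and MAP2, and five with HCN1, SMI-32 and PV. Keep the last two for titration and controls.

The first panel gives you the broad split. GAD67 identifies most inhibitory cells, while MAP2 shows the soma and apical dendrite of the GAD67-negative pyramids. The second picks out two likely carriers, neurofilament-rich pyramidal cells and PV interneurons. Those markers belong together because SMI-32 can also label large multipolar cells that are probably interneurons. Score a cell as pyramidal only if it has a pyramidal soma and a dominant apical dendrite heading toward the pia, and tally double positives separately, since some large primate layer 5 pyramids contain PV too. If only a few SMI-32 cells carry HCN1, leave them unclassified until their shape and a principal-cell marker, such as a borrowed mouse CaMKIIα antibody, agree.

For free-floating sections, start around 1:1000 for SMI-32 and PV, 1:2000 for MAP2 and 1:500 for GAD67, for 48 hours at 4°C. GAD67 somata usually stain better with little or no Triton, so pilot that panel first. Put HCN1 in far red, where autofluorescence is lower, and divide the spare sections for single-stain and no-primary controls.

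The hard part will be assigning HCN1 to the right cell. In pyramids it concentrates in distal apical dendrites, so a blank soma doesn't make a negative cell, and much of the layer 3 signal may belong to layer 5 neurons. Basket terminals also carry it and can make the soma they surround look positive. Take 63x stacks, follow dendrites back to their cell bodies, and check perisomatic rings against PV or GAD67. Strong layer 1 staining is a useful internal positive control.

If you mainly need percentages of all neurons, buy guinea pig NeuN instead and pair it with GAD67, which gives a cleaner denominator at the cost of identifying PV cells.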